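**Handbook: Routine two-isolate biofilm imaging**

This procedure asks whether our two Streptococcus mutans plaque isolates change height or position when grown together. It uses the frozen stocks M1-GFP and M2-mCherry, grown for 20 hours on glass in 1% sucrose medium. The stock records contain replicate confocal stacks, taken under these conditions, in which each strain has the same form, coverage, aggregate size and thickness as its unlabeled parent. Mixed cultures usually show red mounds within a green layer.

A reporter construct can make one isolate aggregate while leaving another unaffected, so untested isolates are normally built in both colors and imaged singly first. These stocks already match their parents by imaging under the conditions used here. Proceed with the existing pair.

1. Start cultures from the listed stocks and keep the stated medium, surface and timing, because those are the conditions the records cover.
2. Inoculate each strain alone and in a 1:1 mixture at the same total cell number, so that total starting density cannot explain a difference.
3. Collect stacks from five or more sites per sample in at least three independent experiments, because biofilms vary across a surface and between days.
4. Measure each isolate's height, volume per area and overlap with its partner. Examine side views, since a projection can make stacked layers appear intermingled.
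5. Compare each strain in the mixture with its own single culture, remembering that it started with half as many cells. Interpret reproducible differences as usual, since no further strain construction is needed.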